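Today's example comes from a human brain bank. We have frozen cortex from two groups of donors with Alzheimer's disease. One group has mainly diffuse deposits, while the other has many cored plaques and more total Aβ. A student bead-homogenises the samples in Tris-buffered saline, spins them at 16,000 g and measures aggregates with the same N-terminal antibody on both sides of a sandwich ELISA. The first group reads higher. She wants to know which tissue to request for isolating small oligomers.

A quick reading would send her to the first group, and she could end up with the poorer source. Think about what that spin does. Dense cores mostly go to the bottom of the tube. Loose deposits probably break apart during homogenisation, leaving fragments that stay suspended at 16,000 g and bind both antibodies. Tissue can therefore give a large signal while containing less total Aβ and fewer small oligomers.

She needs to consider plaque compactness and spin force together. Have her split each supernatant, spin one portion at 100,000 g and assay both portions in dilution series. Call the concentrations C16 and C100. The sedimentable share is then 1 − C100/C16. For small oligomers she should rank the tissue by C100, and she should be ready for the order to reverse. If she merely wanted a strong control at 16,000 g, the diffuse tissue would serve well.

Keep in mind that the evidence is limited and comes from aged mice, and that release from plaques remains unproven. Her paired spins will show how human tissue behaves.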